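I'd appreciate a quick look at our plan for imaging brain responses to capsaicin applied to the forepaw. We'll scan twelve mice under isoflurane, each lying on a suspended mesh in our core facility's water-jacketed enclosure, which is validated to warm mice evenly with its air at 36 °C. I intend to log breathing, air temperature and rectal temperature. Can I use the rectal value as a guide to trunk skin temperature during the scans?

Yes, you can. A rectal reading misleads when a mouse lies on a floor heated well above body temperature, where the belly contact can be very hot while the back stays cool. Your animals will be suspended in an enclosure already shown to warm evenly at 36 °C, so little gradient remains between core, trunk skin and air.

Bring the enclosure to its usual temperature, position the mouse, and let the rectal reading settle at 36.3 ± 0.5 °C. Then apply the capsaicin and scan with the monitoring you proposed, using rectal temperature as your guide to the trunk.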